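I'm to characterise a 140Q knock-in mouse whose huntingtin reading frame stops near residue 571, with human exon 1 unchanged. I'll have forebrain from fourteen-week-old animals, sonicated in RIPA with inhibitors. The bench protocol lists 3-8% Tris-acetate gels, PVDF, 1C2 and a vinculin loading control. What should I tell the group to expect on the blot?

My instinct is to add up the residues and predict one strong band. But that takes both its position and its visibility from the DNA. Cells can make something shorter than the reading frame specifies, and the shorter product needn't bind, transfer or migrate as its sequence suggests.

For this allele, proteolysis or incomplete splicing can leave an exon 1-sized species, and the 571-residue product may never show. I couldn't have deduced the next part: 1C2 can miss that species at endogenous levels, all those glutamines notwithstanding, and PVDF can lose it. I might see good vinculin, no huntingtin, and announce a null allele. Not every lab finds this, so I'll keep duplicate lanes under the bench conditions as a check.

For the main blot I'll use nitrocellulose and mEM48, beginning at 1:50, and transfer the top of the gel to catch aggregates. I'll load wild type, unedited knock-in and an exon 1 transgenic with about 140 repeats alongside.

I'll tell the group to expect a band level with the transgenic fragment but much fainter, absent from wild type, and without the unedited mouse's full-length mutant protein. It may sit near 100 kDa on our Tris-acetate gels, compared with about 50 kDa on Tris-glycine gradients. I mustn't mistake that high position for the longer product, so the truncation site will come from sequencing.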